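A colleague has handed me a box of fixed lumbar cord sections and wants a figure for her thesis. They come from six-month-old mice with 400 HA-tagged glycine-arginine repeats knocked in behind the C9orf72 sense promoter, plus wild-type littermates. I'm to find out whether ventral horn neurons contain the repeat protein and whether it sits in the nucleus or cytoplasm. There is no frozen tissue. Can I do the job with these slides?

I should check which repeat this is before anything else. With proline-arginine in this same knock-in design, both tag and repeat antibodies can miss protein that is there, and I would want denatured lysate before judging expression. These mice carry glycine-arginine. That protein shows up clearly with ordinary anti-HA staining, so the slides are all I need.

I'll use 3F10 at 1:100, with a neuronal marker to identify the cells and DAPI to outline their nuclei. Wild-type sections will go through the same solutions on the same day. I'll also leave the primary off one slide, since large spinal neurons can have autofluorescent granules that I don't want to mistake for signal.

On the confocal I'll hold the settings constant between genotypes and take thin optical sections, so cytoplasm lying above a nucleus doesn't look nuclear. I expect neuronal, cytoplasmic staining in this line.

I'll stain this week and report expression and localization from the specific signal above wild type.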